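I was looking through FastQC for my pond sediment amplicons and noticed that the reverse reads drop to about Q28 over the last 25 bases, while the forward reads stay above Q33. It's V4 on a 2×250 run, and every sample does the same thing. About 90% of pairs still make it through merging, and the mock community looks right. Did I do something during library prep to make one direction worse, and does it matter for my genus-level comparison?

You did nothing wrong, and it won't matter for your genus-level comparison. Reverse reads are routinely a little worse on Illumina instruments because they're sequenced last, after the clusters have been regenerated and the reagents have spent longer on the machine. Quality also falls along each read as molecules within a cluster drift out of step. Seeing the same pattern in every sample fits that.

Q28 is still good, at roughly one error in 630 bases. V4 is only about 253 bases long without primers, so the weaker end of the reverse read overlaps a high-quality stretch of the forward read. Your 90% merging rate and correct mock community confirm that things are working.

I'd keep your current settings and go on to the comparison. If you reprocess for another reason, truncating at around 220 forward and 200 reverse in DADA2 leaves ample overlap, though you'd gain few reads. You can also ignore FastQC's warnings about duplication, overrepresented sequences and base composition, since amplicon libraries trigger those by their nature.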